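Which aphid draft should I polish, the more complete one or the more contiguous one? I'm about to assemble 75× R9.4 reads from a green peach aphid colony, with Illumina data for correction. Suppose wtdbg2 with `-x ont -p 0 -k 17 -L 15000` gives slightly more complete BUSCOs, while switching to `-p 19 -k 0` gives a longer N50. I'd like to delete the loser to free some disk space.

Hold on to both for now. Those settings use ordinary and homopolymer-compressed k-mers, respectively. With such reads from this aphid, the runs can recover different genes and break in different places, so a merge can beat either choice. That is known from a single clone, so check your colony's drafts.

Compare the lists of complete BUSCO identifiers. Align the assemblies to see whether genes unique to one list are truly missing from the other assembly, and whether either bridges the other's breaks.

If each contributes something, run quickmerge with the more complete draft as query. Try `-ml 10000`, with `-l` around the other draft's N50. Make a Flye assembly too, as it could win outright.

Put the merge and your best single assembly through the same finishing, for example three Racon rounds, three Pilon rounds and Purge Haplotigs. Assess duplication with BUSCO and Illumina k-mers, and verify new joins with long reads, because wrong joins also lengthen N50.

Keep the merge if it still leads with low duplication and supported joins. If it doesn't, keep the best single assembly.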